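At 1 µM, the receptor inhibitor LDN-193189 silences SMAD1/5 signalling triggered by the growth factor BMP. Yet when TGF-β is the trigger, some signalling survives, possibly through a neighbouring receptor, and the pathway's importance can be understated.

Likewise, engineered T7 promoters in E. coli keep working under saturating repressor, possibly because polymerase slips in after DNA replication. Models that assign them all one background overestimate repression. In both cases, a block is mistaken for an absence.

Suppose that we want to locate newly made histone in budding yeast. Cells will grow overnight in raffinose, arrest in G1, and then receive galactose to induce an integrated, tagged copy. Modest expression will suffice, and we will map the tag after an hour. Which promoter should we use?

This design also treats a restrained state as zero, and any activity that escapes restraint can accumulate. Gal80 repression in raffinose is the restraint here, and any histone made overnight would count as new, exaggerating incorporation during G1.

The T7 case might suggest choosing a weak promoter, since its leak grows with strength. That rule fails here. Truncated GALL is about 50-fold weaker than full-length GAL1 when induced, yet leaks more in raffinose, probably because it breaks the pair of Gal4 sites needed for full Gal80 repression.

Start with single-copy GAL1, shortening the pulse if output is excessive. Confirm the choice with a stable, single-copy fluorescent reporter in raffinose, subtracting the signal of reporter-free cells grown alongside.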